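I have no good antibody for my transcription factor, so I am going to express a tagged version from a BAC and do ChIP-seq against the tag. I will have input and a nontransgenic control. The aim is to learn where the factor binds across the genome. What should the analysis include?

Peak calls can accumulate in a BAC's source interval even after both of those controls are subtracted. For fly Atf3, the share is about one in four, though how widely this happens is unsettled.

Tally your clone's calls against N × L/G (total peaks times clone length over mappable genome size). Since real sites cluster, also tally adjacent windows of equal length. An ordinary count means you can retain the peaks with the interval flagged. A clear surplus means you should remove them, readmit individual ones only on further evidence, such as a motif derived elsewhere in the genome, and list both groups.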